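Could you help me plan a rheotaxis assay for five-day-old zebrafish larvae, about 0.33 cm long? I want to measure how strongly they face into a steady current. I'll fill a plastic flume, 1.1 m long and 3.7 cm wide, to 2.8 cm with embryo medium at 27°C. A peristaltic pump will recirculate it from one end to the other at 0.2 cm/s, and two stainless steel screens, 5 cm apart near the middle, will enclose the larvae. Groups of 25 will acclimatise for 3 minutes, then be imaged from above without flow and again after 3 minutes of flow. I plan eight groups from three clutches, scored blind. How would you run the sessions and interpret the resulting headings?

The signal starts with the current, roughly 125 mL/min through a 10 cm² cross-section. Without straightening tubes, eddies could scramble its direction, but the channel Reynolds number is only about 100, far below turbulence. Inlet disturbances have roughly 50 cm to decay, and fine screen wires shed no vortices at this speed. A dye streak can confirm direction and speed.

Next, the larvae must remain scorable. A passive larva could drift across the enclosure in 25 seconds, so non-responders may collect on the downstream screen. Silently dropping them would inflate alignment, but healthy five-day larvae easily outswim 0.2 cm/s, so losses should be modest. Use mesh too fine to admit them, and count screen contacts separately.

The plan should work as described. Keep temperature, lighting and time of day constant, acclimatise each group, and record short sequences before and after three minutes of flow. Score head direction with 0° upstream, then compare each group's mean cosine with its own baseline, accounting for clutch. Expect values near zero without flow (mean absolute angle about 90°) and positive values with flow. That shift measures rheotaxis, including any visual contribution if the flume is lit.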